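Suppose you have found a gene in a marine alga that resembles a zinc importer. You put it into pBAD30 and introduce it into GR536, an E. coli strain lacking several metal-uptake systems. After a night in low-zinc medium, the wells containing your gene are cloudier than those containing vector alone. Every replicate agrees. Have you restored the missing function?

You cannot tell yet, because your control may be dying. GR536 harbours prophage ϕ80, and intact pBAD30 encourages lysis. Merely interrupting the cloning site eases it, so a useless gene can look helpful. Grow plasmid-free cells and an inactive-insert control alongside. Read density every six minutes, look on linear axes for dips below OD600 0.25, and test supernatants from that period for plaques on a sensitive strain. If vector alone collapses, replace that control. Believe the rescue only when your gene beats healthy controls specifically in low zinc.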